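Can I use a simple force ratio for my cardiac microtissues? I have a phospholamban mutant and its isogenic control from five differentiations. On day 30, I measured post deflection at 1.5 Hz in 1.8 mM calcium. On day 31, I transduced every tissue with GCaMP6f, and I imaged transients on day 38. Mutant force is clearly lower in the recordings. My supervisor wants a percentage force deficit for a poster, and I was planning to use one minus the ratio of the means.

Yes, that calculation is right for your data. Take R = mean mutant force / mean control force and report 100 × (1 − R) as the percentage deficit at day 30. Give a confidence interval that accounts for differentiation batch, and plot the absolute forces by batch.

With a Ca²⁺-handling mutant and GCaMP in every tissue, the thing to check is whether the sensor was present before force was measured. GCaMP binds Ca²⁺ for as long as it is expressed. Over time, that can ease stress in diseased tissue and slightly weaken healthy tissue, making the mutation look milder. Giving both lines the same dose does not cancel effects that differ by genotype, so tissues grown with the sensor need sensor-free counterparts.

You recorded force on day 30 and added the vector on day 31. The tissues were therefore sensor-free when they produced these numbers, and nothing done later can alter them. You need no extra arms or adjustment for this force estimate. Put the timeline on the poster and go ahead.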